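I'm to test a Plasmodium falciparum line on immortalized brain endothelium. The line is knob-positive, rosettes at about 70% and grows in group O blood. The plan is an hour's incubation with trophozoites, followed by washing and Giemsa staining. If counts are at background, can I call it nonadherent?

I'd be judging a surface by binding while something else occupies it. Covered sites go uncounted. On blots of oxidized cells, a protein's monomer band can vanish with the monomer still there, probably because a modification hides the antibody's site.

Here the uninfected cells in each rosette probably screen the parasite's adhesin, so I could mislabel a binder. Purifying trophozoites won't help, since they're known to clump together instead.

I'll add unpurified rings at 5% parasitemia and 1% hematocrit and leave them overnight, so they touch endothelium before rosettes form. Their grip is weak, so I'll invert the slide on supports in warm medium for 30 minutes and let gravity clear it. Other labs get mixed results, so I'll check this against a trophozoite start, washed identically.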